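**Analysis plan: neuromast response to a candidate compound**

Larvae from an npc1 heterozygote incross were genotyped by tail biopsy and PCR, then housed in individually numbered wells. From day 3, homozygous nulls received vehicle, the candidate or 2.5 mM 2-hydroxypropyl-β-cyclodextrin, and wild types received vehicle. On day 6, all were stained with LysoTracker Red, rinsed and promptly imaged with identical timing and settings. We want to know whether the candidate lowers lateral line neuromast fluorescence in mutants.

We will compare candidate-treated mutants directly with vehicle-treated mutants, using the images as collected. For each larva, we will subtract local background from the same set of neuromasts, average the values and divide by the wild-type mean. The difference between groups will be reported with a 95% confidence interval, with the larva as the unit of analysis.

Prompt imaging causes trouble when the dye is used to decide which 3-day larvae are mutants. Freshly stained siblings are almost as bright, get picked by mistake and later pass for rescues. Such sorting requires about two hours in dye-free water, followed by selection of larvae with persistently bright olfactory placodes. Here, PCR established each genotype, and fluorescence played no part in selection. No sorting washout or repeat experiment is needed.

Vehicle-treated mutants should be roughly one and a half times as bright as wild types, and cyclodextrin should bring them near normal. Because neuromasts touch the bath directly, any improvement will be reported as a local response, without a claim about liver health or survival.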